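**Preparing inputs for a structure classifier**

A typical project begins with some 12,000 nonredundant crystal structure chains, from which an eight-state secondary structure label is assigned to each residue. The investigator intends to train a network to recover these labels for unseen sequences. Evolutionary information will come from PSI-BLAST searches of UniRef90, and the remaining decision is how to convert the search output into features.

Run two rounds with `-save_each_pssm` and `-save_pssm_after_last_round`, exporting through `-out_ascii_pssm`. Concatenate both raw 20-column log-odds matrices with the one-hot sequence. This can outperform the traditional third-round profile by one to two percentage points. Further rounds tend to do progressively worse, probably because they admit distant homologs with different local structure. Omitting the customary sigmoid, which compresses strong scores, may give a smaller gain. Because reports are inconsistent, confirm both choices on validation chains, comparing against single rounds and sigmoid scaling over several seeds.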